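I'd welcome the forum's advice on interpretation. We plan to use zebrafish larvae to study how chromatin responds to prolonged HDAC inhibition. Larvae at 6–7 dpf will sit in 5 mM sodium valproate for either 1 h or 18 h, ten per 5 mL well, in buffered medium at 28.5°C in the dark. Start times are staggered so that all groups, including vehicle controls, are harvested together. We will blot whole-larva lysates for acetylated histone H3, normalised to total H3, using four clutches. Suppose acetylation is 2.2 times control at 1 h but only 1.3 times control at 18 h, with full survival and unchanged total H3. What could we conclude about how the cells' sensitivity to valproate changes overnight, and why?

The excess acetylation falls from 1.2 above control to 0.3, so three quarters of the response is gone by morning. In a dish of cells I might suspect adaptation, because the medium largely sets the dose each cell receives. These larvae, though, have a skin barrier, a working liver and a kidney. A constant 5 mM outside need not mean a constant concentration inside.

Could they simply use up the drug? Each well holds 25 micromoles against a few microlitres of tissue, so I doubt it. Uptake of a weak acid depends on pH, but buffering should limit drift. Harvesting together matches age and time of day, while full survival and steady total H3 argue against gross tissue loss. Four clutches can reveal a difference this large, provided they agree.

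What remains open is how the animal handles the drug. Eighteen hours is long enough to increase conjugation or export, and if entry is slow, faster clearance could lower tissue levels while barely touching the bath. Cells with exactly their original sensitivity would then show less acetylation. I don't know that this happens, and the drug could equally be accumulating, but the blot cannot tell me which.

Even at equal tissue levels, acetylation reflects addition as well as removal. These larvae have little yolk left, and valproate can interfere with fat oxidation, so the acetyl-CoA supply might fall while the deacetylases remain just as inhibited. That limits any claim about mechanism.

I would conclude that the whole-larva acetylation response is smaller at 18 hours, and that any change in cellular sensitivity is undetermined. I am confident of that limit. My one check would be to measure unconjugated valproate by mass spectrometry in quickly rinsed sibling larvae at both times. A substantial fall would point towards reduced exposure, whereas steady or rising levels would support a diminished tissue response, without showing that the enzymes had become resistant.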